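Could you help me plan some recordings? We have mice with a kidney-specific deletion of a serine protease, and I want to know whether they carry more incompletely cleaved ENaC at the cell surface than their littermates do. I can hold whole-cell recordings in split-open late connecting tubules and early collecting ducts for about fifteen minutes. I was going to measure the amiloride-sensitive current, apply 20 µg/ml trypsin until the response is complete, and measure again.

Read every cell at the same early time, and add mock-treated controls. The trypsin response usually crests within 3–5 minutes and then fades, so waiting for completion underestimates it. Your segment also gains current spontaneously, which would pass for activation.

1. Put 2 µg/ml soybean trypsin inhibitor in all trypsin-free baths.
2. Remove and reapply 4 µM amiloride in two-minute cycles throughout, confirming that washout is complete. Each cycle's ΔI is the current just before reapplication minus the blocked current.
3. Collect two baseline cycles, the second at −1 minute.
4. At zero, switch both solutions to trypsin, and continue beyond five minutes.
5. Run identical recordings with a mock exchange in separate cells of each genotype.
6. Calculate R = ΔI(+3)/ΔI(−1), and subtract the matching mock group's mean R from each treated cell's R.

Compare these corrected values between genotypes, and show absolute currents alongside them. They measure trypsin-activatable current and cannot give a percentage of uncleaved channels. The timing comes from one laboratory, so check the peak in pilots before fixing it for all groups.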